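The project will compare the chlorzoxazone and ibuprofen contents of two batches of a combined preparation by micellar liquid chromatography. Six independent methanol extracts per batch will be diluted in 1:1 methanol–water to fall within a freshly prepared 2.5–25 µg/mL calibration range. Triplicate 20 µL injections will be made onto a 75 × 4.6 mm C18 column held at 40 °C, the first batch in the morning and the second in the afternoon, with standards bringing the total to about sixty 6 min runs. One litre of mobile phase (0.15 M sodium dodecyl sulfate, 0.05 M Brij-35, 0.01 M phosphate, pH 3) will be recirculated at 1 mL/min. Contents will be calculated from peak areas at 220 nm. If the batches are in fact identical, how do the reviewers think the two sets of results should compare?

Consider what a drug molecule meets during your day. It is extracted into methanol, diluted, and left in a vial, perhaps for hours if it belongs to the afternoon batch. Ibuprofen could slowly form its methyl ester, but without an acid catalyst at room temperature this should be negligible, and chlorzoxazone is also stable over that period. In capped vials, both should arrive unchanged and at the same concentration.

After a few minutes on the warm column, the molecule passes the detector and enters the reservoir, from which it could return as background. Even sixty injections at 25 µg/mL deliver only 30 µg of each drug to the litre, giving 0.03 µg/mL. That is about 1% of your lowest standard at the very worst, and it arrives as a gradual baseline rise, with little effect on integrated peaks. The accompanying methanol totals 0.6 mL, or 0.06%, far too little to change appreciably how either drug partitions into the micelles. An afternoon molecule therefore meets essentially the same conditions as a morning one.

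Your two batches should agree for both drugs within ordinary extraction and injection scatter, roughly 1–2%, with no meaningful afternoon bias from recirculation. The standards run through the day can confirm this.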